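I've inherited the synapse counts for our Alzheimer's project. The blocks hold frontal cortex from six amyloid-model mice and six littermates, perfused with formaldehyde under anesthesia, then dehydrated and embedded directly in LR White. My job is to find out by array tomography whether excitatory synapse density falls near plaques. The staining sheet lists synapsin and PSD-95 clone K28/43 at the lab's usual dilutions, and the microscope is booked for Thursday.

Puncta counts in resin sections depend on whether the particular clone still recognizes its target after everything the tissue has been through. With human autopsy cortex, K28/43 would give almost no specific signal, and after osmium it would give heavy nonspecific labeling. In either case I'd be screening its siblings on the study blocks. These are perfused mice with no osmium step, though, which is just where K28/43 performs well. I'll stain on Thursday as the sheet says and count puncta that span at least two sections beside synapsin.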